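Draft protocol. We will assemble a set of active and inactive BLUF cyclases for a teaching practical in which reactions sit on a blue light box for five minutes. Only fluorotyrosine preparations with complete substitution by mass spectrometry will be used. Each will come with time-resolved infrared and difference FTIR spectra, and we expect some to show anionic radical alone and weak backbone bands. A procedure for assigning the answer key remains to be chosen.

Comments. Residual wild-type enzyme is the obvious threat to an inactive sample, but your mass spectrometry requirement covers it. What matters more is that the students will measure total output over minutes, whereas your records describe single excitations and subtracted signals. Improbable transitions become common given enough attempts, provided the product lingers. Meanwhile, anything that is always on leaves no trace in a subtraction.

The light box supplies those repeated attempts, and enzyme with a lit-like conformation in the dark would be missing from the FTIR bands. A key based on spectra could thus mark students wrong for finding real activity.

Although neither explanation has been established, a variant that looks dead by both infrared methods can rival wild type in catalytic efficiency. Build the key as follows.

1. Record visible absorption in darkness and during sustained illumination. Wild type shifts about 14 nm to the red, and even a third of that is a clue to activity.
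2. Assay every variant under the classroom light, coupling pyrophosphate release to NADH oxidation at 340 nm.
3. Measure absolute dark rates beside wild type.
4. Vary ATP to obtain kcat and KM, since the ranking may depend on concentration.
5. Assign the labels after checking quenched five-minute reactions at the classroom ATP concentration, with coupling reagents added after illumination.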